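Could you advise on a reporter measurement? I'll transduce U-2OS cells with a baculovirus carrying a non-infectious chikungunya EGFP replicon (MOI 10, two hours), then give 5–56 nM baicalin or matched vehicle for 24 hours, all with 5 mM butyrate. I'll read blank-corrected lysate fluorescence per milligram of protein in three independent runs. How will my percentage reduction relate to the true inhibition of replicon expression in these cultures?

Let's write the measurement as treated fluorescence per milligram divided by vehicle fluorescence per milligram, and ask what fails to cancel. Both arms share the virus dose, solvent and butyrate, and baicalin arrives after transduction, so delivery is matched.

Could baicalin lower the signal by harming cells? Its toxicity generally requires tens of micromolar or more, roughly a thousand times our doses. Even with butyrate stress, that is a wide margin, and dividing by protein largely corrects for modest cell loss.

Could baicalin itself distort the readings? Flavonoids can absorb light and interfere with protein assays, and that would affect only the treated arm. At 56 nM or less, however, both effects are negligible, even before washing.

We also have cellular autofluorescence, which is additive and so wouldn't cancel in a ratio. If it made up 5% of the control signal, a true 50% inhibition would read as 47.5%. With strong replicon expression this is minor, and an untransduced lysate blank removes it.

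We should therefore expect the percentage reduction to match the true inhibition of replicon expression accumulated over those 24 hours, within experimental scatter. If these low doses inhibit little, we will correctly read little reduction.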